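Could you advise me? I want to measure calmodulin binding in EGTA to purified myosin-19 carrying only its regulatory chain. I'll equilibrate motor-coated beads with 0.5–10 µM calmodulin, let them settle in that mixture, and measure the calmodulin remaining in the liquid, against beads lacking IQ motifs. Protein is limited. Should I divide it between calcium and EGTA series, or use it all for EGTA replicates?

Bead assays often undercount weak partners, because replacing the liquid lets them dissociate and be discarded. That is probably why washed EGTA pulldowns of myosin-19 show only the tight regulatory chain, although calmodulin appears to fill most sites on the working motor. A parallel calcium pulldown is useful there.

Such a loss requires the free partner to be removed or diluted before the measurement. Your beads stay in the mixture in which they equilibrated, so departing calmodulin is continually replaced, and depletion of the liquid reflects the amount bound.

A calcium series would answer a different question. Use all the protein for EGTA replicates, subtract the control, and fit the binding curve as usual.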